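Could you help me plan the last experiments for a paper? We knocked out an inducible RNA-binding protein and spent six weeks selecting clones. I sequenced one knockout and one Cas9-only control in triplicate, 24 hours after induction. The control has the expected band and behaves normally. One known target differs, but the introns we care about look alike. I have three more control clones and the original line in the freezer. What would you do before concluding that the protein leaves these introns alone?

Start with the freezer, because your conclusion rests on whether that control makes as much protein as the original line. Cells can come through Cas9 selection with much less and still show a band and perform the protein's essential task. Your known target might need only a little, while your introns might need more than either clone has. Triplicates would agree beautifully in both cases.

First, induce the original line, all four controls and the knockout side by side for 24 hours. Run them on one blot with parental lysate undiluted and diluted twofold, fourfold, eightfold and sixteenfold. Probe loading and induction markers too, and read each clone off that curve using unsaturated bands. If you have time for only one experiment, do this one.

Second, repeat the splicing measurement using controls near the parental amount, and include the parent itself. Should your sequenced control prove weak, its data can still point to highly sensitive targets, given comparable coverage, but cannot exclude anything else.

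Third, score each intron as spliced reads divided by the sum of spliced and unspliced reads, so that expression changes don't masquerade as splicing changes.

Fourth, test several more accepted targets by RT-PCR or qPCR. Your single positive cannot vouch for all the negatives.

Fifth, re-express the protein in the knockout over a range extending to the parental level. If the parent differs from both clones, this tells you whether dose is responsible. Six weeks also allows adaptation, so add acute depletion in the parent or a minigene with titrated protein.

Finally, word the paper accordingly. Without a verified control, say, "These introns were spliced similarly in both clones, although regulation at parental expression cannot be excluded." With a matching control, responsive known targets and agreement from depletion, you can claim little influence under your conditions.

My concern rests on evidence from one cell line, where low dosage was never proved to hide a splicing effect. Keep compensation by other factors in mind as well.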